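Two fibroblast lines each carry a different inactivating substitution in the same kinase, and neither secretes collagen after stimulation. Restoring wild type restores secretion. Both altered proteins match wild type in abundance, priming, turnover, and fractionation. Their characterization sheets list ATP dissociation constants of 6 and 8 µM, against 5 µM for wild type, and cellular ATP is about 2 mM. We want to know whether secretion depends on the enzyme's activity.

A cellular readout reflects both catalysis and functions that depend on conformation, which bound nucleotide can influence. At equilibrium, Kd = [free kinase][ATP]/[bound kinase]. Since total kinase is free plus bound, neglecting ADP, the occupied fraction is [ATP]/([ATP] + Kd).

Occupancy therefore falls substantially only when Kd approaches cellular ATP. That can happen with PKCα D463N, which is primed yet binds ATP over 1,000-fold more weakly than wild type and acts differently in cells. Equally inactive D463H binds more tightly than D463N and mirrors or exceeds wild-type behavior. This is why one failed rescue cannot establish a catalytic requirement.

Here, the fractions are 2000/2005, 2000/2006, and 2000/2008, all above 99%. Neither substitution empties the pocket, and regulation is normal. Take the usual reading that the data support a requirement for catalysis.

The link between occupancy and behavior is unproven, and experience across laboratories is mixed. Check the conclusion in the customary way with acute inhibition, bearing in mind that ATP-competitive compounds also affect conformation.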